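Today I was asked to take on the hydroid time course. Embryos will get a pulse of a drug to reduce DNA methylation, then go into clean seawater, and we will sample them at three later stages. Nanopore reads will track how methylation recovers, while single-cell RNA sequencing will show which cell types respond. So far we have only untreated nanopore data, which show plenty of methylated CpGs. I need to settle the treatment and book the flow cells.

Cytidine analogs can harm invertebrate embryos while removing little or no methylation, and success in a relative guarantees nothing. I could end up tracking recovery from a loss that never happened.

Before booking, I will compare several inhibitors, including GSK-3484862 (5 µM) and zebularine (10–100 µM), against solvent in three crosses, measuring global CpG methylation at washout. I want the lowest dose giving repeatable loss with gastrulation and patterning preserved. That loss, d, may be small. With s as the standard deviation of paired differences, detecting it takes about 8(s/d)² + 2 crosses.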